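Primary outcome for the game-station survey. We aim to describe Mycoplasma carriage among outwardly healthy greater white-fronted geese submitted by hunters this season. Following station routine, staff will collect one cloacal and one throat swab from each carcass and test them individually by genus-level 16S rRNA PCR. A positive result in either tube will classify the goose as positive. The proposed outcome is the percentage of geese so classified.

This outcome would badly understate carriage if it relied on the throat alone, which in hunted white-fronted geese misses almost every carrier identified by cloacal sampling. Because each bird here also contributes a cloacal result, those carriers already enter the numerator, and no change of design is required. After verifying the assay controls, we will count each positive goose once and divide by the number of geese tested. We will retain the station routine and report this percentage as detected carriage, with a 95% Wilson interval.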